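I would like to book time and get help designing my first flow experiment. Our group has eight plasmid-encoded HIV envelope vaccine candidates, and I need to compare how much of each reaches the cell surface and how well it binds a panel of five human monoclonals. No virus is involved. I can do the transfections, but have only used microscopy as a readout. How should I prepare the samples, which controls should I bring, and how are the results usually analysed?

Book about two hours with your flow facility, and pilot one candidate first to titrate antibodies.

Harvest 293T cells 48 hours after transfection using EDTA rather than trypsin. Stain 200,000 unpermeabilised cells per well with each monoclonal (start at 5 µg/mL, 45 minutes on ice), wash, add fluorescent anti-human IgG and viability dye, wash again and filter.

Bring unstained, secondary-only, irrelevant IgG and single-colour controls, plus empty-vector and known positive Env cells stained with every antibody. Cotransfected GFP tracks transfection efficiency.

Gate live, single, GFP-positive cells, collect 10,000, and subtract empty-vector median fluorescence. Estimate surface expression with a shared external tag, or 2G12 or PGT121 if all eight carry the epitope. Avoid CD4-binding-site antibodies such as VRC01 for this, since glycan shielding can make a well-expressed Env look dim. Divide each monoclonal's signal by the expression signal to separate binding from abundance, and compare three independent transfections.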